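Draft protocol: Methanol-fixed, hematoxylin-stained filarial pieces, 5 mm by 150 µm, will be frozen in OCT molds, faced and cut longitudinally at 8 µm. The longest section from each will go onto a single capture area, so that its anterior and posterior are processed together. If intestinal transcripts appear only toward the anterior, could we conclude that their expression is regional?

A batch effect is the usual objection, but both ends are processed together.

My concern is that position along a narrow, layered object is being read from one slice whose angle to it is unknown. An oblique slice changes depth as it goes, so differences between layers pass for differences along the length.

A 1° tilt shifts the cut by 87 µm over this piece. It could cross intestine in front and only body wall behind, making uniform intestinal expression look regional. Re-embed so that the worm itself lies in the cutting plane:

1. Section an OCT bed flat on the chuck, lock the head and mark the rotation.
2. Recover the piece cold and remove its old OCT.
3. Lay its entire length on the bed, cover with chilled OCT and freeze immediately.
4. Reseat at the mark, equilibrate and collect the whole series.
5. Compare regions only where the intestine is visibly present.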